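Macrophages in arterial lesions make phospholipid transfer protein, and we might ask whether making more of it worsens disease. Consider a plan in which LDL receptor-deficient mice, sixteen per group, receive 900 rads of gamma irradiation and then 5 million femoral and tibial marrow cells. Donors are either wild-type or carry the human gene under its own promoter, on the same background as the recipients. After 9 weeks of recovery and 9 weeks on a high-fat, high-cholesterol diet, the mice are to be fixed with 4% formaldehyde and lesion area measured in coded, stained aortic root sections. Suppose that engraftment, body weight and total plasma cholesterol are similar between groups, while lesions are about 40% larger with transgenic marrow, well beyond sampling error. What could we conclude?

Irradiation destroys most of the recipients' blood-forming cells, and the graft replaces them. Nine weeks is enough for circulating monocytes to be largely of donor origin, so the macrophages recruited to lesions during the diet will mostly carry the donor genotype. The recipients' hepatocytes, a major source of the protein, keep their original genotype. Using the gene's own promoter allows the transplanted cells to express it under something close to normal regulation.

We might wonder about the irradiation, which itself alters lesion development in these mice. However, both groups receive the same dose, recover for the same time and engraft equally well, so it offers no explanation for the difference between them. The shared genetic background, similar body weights and coded sections also support attributing that difference to the transgene. Similar total cholesterol means that the larger lesions are not simply the result of more severe hypercholesterolaemia.

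The design leaves open where the protein acts. Because it is secreted, it could work within the artery wall or enter the plasma and remodel lipoproteins, for example lowering HDL with little change in total cholesterol. Plasma transfer activity and a lipoprotein profile would help to explore those routes, but either would be a way in which the extra protein worsens disease. Macrophages are the likeliest source, although the graft supplies other blood cells too.

We could conclude that additional phospholipid transfer protein expression by marrow-derived cells promotes atherosclerosis in LDL receptor-deficient mice, enlarging aortic root lesions by about 40% under these conditions without raising total plasma cholesterol.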